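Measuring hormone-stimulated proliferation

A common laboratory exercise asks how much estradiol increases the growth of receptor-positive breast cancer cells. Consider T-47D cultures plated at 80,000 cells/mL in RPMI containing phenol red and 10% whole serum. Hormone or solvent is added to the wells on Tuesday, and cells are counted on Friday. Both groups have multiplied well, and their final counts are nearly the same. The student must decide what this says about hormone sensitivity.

Such counts establish neither insensitivity nor saturation by background estrogen. Cultured cells release factors that accumulate and obscure estradiol's effect. To limit them, plate near 10,000 cells/mL. After overnight attachment, withdraw all the medium and supply fresh, warm medium containing 1 nM estradiol or matched solvent. Renew it completely every 24 hours in both groups. Supplementing the existing medium with hormone or volume is no substitute, because the factors remain. This practice rests on limited evidence and its benefit varies among subclones, so check it against unchanged cultures.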